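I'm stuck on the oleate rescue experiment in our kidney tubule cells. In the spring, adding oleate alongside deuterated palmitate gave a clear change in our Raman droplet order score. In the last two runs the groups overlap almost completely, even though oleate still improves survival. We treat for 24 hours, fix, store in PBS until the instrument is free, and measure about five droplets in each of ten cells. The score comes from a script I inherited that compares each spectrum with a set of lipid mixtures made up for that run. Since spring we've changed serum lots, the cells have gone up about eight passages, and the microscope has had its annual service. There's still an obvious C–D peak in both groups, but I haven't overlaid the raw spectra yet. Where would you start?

Start by overlaying the raw spectra from spring and the last two runs. My best bet is the scoring, because the reference mixtures are remade each time and the survival benefit shows that oleate is still active.

Subtract a simple baseline, normalize to C–D area over about 2000 to 2300 cm⁻¹, and plot the group means and standards. Palmitate alone should give a narrower band near 2100 cm⁻¹ than palmitate plus oleate. Then work through these causes:

1. If the cell spectra still differ, suspect the standards or script. Free fatty acid mixtures rich in palmitate crystallize unevenly, so each batch can set a different scale. Score the new cells with the spring standards and vice versa, and check for scores pinned at a limit. If the failure follows the standards, adopt one fixed reference set, which may rescue both runs. If yours are palmitic/oleic acid mixtures and none matches the palmitate-only droplets, try the phospholipids DOPC and DPPC-d62 at ratios from 0:1 to 8:1, which cover ordered band shapes better. Check them against both groups before rescoring.
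2. If the cell spectra now match but the standards look unchanged, check storage time and temperature. Fixation doesn't lock lipid packing, so refrigeration can crystallize droplets and warming can melt them. Measure both groups within a day of fixing, with the same temperature history.
3. If both cells and standards have shifted or broadened, suspect the service. Check silicon's position at 520.7 cm⁻¹ and its width, then the grating, slit and power at the sample. Correct any shift before using the spring references.
4. If only the palmitate group has become more fluid despite prompt measurement, look at the culture. The new serum may supply more unsaturated fat, or the palmitate to BSA ratio may have changed. Compare serum lots using fresh complexes and an early-passage vial.

If the existing data don't settle it, book the microscope first and run both treatments in duplicate dishes, reading one set immediately and the other after your usual storage. Your sampling was enough in spring, so I wouldn't increase it yet, but do plot individual droplets, since a mean can hide a small, highly ordered population.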